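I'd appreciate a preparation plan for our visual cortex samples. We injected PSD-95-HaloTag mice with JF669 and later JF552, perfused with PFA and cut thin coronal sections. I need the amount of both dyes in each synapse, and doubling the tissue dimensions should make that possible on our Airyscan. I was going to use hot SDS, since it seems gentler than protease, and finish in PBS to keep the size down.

Make two changes: leave out softening entirely, and finish in pure water. Even SDS can extract poorly anchored protein along with its covalently bound dye. With the formulation below, intact cortex reaches only about twofold in water, so PBS would cost you resolution.

Treat sections with 0.033 mg/ml acryloyl-X in PBS for 1 hour. Make up 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis-acrylamide in PBS, adding 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of TEMED and APS. Shake the sections in this on ice for 30 minutes, then gel them in chambers at 37°C for 1 hour. Trim, and immediately begin three water washes of 1 hour apiece.

Start with a spare section, because some labs see cracking in water with other recipes. Confirm that landmarks are twice as far apart, the tissue is undistorted and regional summed signal is preserved.

Then image under a coverslip, align the channels, segment and remove local background. Use standards acquired at the same settings to express both dyes as concentrations.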